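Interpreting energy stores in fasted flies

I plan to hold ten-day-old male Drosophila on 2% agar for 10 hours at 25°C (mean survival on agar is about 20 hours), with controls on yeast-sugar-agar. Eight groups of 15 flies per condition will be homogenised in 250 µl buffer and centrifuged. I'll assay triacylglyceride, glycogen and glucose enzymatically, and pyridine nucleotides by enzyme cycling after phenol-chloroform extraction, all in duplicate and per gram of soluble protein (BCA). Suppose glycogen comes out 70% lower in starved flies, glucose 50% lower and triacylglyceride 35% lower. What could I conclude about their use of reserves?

I picture a male moved onto agar. He has water but no food, so his gut empties over the first few hours and he walks more as he searches. Insulin signalling falls, and he draws on glycogen and fat body lipid. At ten hours he is halfway to the mean survival time. Could I be measuring dying flies? A few may be weak, but most should still be actively fasting, consistent with the substantial fat remaining.

He may also consume some protein, which changes the denominator. Over ten hours I would expect a modest loss, roughly 10% or so at most, and that would make depletion look smaller. With a 10% loss, the true declines per fly would be 73% for glycogen, 55% for glucose and about 42% for triacylglyceride. To create even the smallest observed decline, soluble protein would have to rise by over 50% without food. The shared denominator also cannot change the ranking.

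His fed counterpart reaches homogenisation with sugar in his crop and gut. That could contribute to the glucose difference, so I would treat it as whole-body glucose, but it would hardly explain the loss of both stores.

I would conclude that fasting flies mobilise both carbohydrate and fat, using a larger fraction of their glycogen by ten hours while free glucose falls. That doesn't mean glycogen supplied more energy, since fat yields more per gram and the absolute pool sizes matter. Showing that glycogen was used first would need earlier time points.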